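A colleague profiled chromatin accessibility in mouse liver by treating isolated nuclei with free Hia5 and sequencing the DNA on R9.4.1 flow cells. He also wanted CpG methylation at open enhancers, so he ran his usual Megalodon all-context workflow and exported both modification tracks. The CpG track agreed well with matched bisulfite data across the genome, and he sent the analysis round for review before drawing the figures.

Data like these arise because Hia5 methylates adenines wherever DNA is exposed, and the pore senses several neighbouring bases at once. At open enhancers, the current around a CpG is therefore often altered by 6mA. Megalodon's all-context model becomes much less reliable for CpGs under those conditions. His genome-wide check is dominated by less heavily labelled DNA and could easily miss this.

The CpG track should be regenerated with Nanopolish or nanoHiMe, whose hidden Markov models hold up whether or not they represent 6mA. After Guppy high-accuracy basecalling and minimap2 alignment, he can run `nanopolish index` and `nanopolish call-methylation`. He should retain only log-likelihood ratios ≥ 1.5 (methylated) or ≤ −1.5 (unmethylated).

His existing adenine probabilities remain usable if averaged over windows of about 50 bp, although nanoHiMe is preferable. He can attach them to the new calls by read identifier and position.

Direct evidence for this application is thin, so he should repeat the bisulfite check separately for open and closed chromatin, reporting correlation and mean signed difference.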